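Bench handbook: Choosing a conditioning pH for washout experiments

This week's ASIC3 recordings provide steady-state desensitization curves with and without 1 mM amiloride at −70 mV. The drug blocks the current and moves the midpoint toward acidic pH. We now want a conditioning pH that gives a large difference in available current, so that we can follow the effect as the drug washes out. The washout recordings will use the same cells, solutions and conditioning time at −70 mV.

1. Pick the pH where the existing drug and control curves lie furthest apart vertically, because that gives the largest signal. Calculate each availability as 1/[1 + 10^(n(pH50 − pH))], using that curve's own midpoint and slope.
2. Use the measured shift as it stands. It becomes misleading when carried to positive voltage, where pore block weakens and the shift nearly disappears. Both series here run at −70 mV, so no voltage comparison is needed.
3. Proceed with the usual interleaved drug-free controls, because midpoints can drift between sessions.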